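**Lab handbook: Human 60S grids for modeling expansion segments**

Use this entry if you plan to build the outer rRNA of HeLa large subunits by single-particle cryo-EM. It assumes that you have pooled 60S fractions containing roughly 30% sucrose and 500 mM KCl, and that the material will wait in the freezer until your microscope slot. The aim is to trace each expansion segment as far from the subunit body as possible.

Global resolution mostly reports on the rigid core. Frozen subunits prepared with minimal sucrose can therefore reach about 2 Å despite aggregation and disordered outer rRNA, even on continuous carbon.

1. Dilute the pool sixfold in 20 mM HEPES pH 7.5, 10 mM KCl, 2 mM MgCl₂, 2 mM DTT and 8.56% sucrose. This lowers the salt while leaving about 12% sucrose.
2. Concentrate on a 10 kDa filter to 2 µM, which allows a tenfold dilution later, and snap-freeze.
3. Dilute the thawed stock to 200 nM subunits and 1.2% sucrose. Do not exchange the sugar away, because the stage that needs it is unknown. The contrast still permits resolution better than 2 Å.
4. Plunge on glow-discharged holey grids bearing 2 nm continuous carbon, since the benefit may differ on other supports.
5. Inspect the periphery separately, because the resolution figure will not describe it. Expect it to stay weaker than the core.

The evidence for these amounts is limited, and they may not be optimal. Use them as the default whenever you need the outer rRNA.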